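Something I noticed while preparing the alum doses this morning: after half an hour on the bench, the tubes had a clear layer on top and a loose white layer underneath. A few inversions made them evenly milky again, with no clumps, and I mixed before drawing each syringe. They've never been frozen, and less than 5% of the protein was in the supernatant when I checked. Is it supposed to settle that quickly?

Yes, that's normal. Alum is a suspension of particles that form loose aggregates a few microns across, so a clear layer within half an hour is expected, especially once it's diluted in saline or has protein bound to it.

Your checks are the ones that matter. The sediment goes back to evenly milky with a few inversions, and less than 5% of the protein in the supernatant means the antigen is well adsorbed. Damaged alum, typically after freezing, forms grains or flakes that persist after mixing, and you have none of that. This morning's doses should be fine.

Since the antigen settles with the alum, the only practical concern is even dosing, and mixing before each draw takes care of that in the tube. It also settles in the syringe, so if a loaded one sits for more than a minute or two, roll and invert it just before injecting. One dose per syringe is the most consistent, because a shared syringe can give the first and last animals different amounts.

Carry on as you are, and store the tubes at 2 to 8 °C, away from the back wall of the fridge where they could freeze. A photo of today's tubes, settled and resuspended, makes a handy reference for future batches.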